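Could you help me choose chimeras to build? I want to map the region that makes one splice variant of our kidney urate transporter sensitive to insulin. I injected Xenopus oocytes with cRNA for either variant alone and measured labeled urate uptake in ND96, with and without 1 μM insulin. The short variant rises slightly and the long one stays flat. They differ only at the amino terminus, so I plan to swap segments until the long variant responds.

Before cloning, check that the long variant really is unresponsive. You are relying on the oocyte's own insulin receptor, and even ND96's 2 mM K⁺ can hide a severalfold response and reverse the order of two variants. Your chimeras could end up mapping a difference peculiar to that buffer.

1. Provided neither variant needs external K⁺, express them in ND96, then rinse into 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4.
2. Use this medium for both 30 minutes of insulin pretreatment and 60 minutes of uptake at 25°C, confirming linearity.
3. Run ND96 alongside, with untreated and water-injected controls in each buffer.
4. Subtract background, then calculate S/B and S − B from stimulated uptake S and basal uptake B.

Removing K⁺ can shift baselines unequally, so different fold responses with similar increments may mostly reflect basal transport. Build the chimeras if a convincing difference survives both measures, and confirm that phospho-Akt rises before scoring any construct as negative. Whatever region you find will still need testing under physiological conditions.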